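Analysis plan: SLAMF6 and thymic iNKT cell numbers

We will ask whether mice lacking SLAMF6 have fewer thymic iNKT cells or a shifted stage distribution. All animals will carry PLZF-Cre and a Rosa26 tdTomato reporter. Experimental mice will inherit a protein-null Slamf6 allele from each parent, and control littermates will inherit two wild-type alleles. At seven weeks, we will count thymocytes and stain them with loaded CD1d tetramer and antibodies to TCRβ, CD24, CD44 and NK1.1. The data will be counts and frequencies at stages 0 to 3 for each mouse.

The analysis will be a direct comparison of genotypes. The timing of protein loss becomes a concern when PLZF-Cre has to remove a floxed gene. With Il2rb, for example, it deletes late and incompletely, some receptor remains, and iNKT populations stay normal. Our experimental mice inherit two null alleles, so their cells never make SLAMF6. Cre only switches on the fluorescent label and is present in both groups.

1. Gate live, single, tetramer-positive TCRβ-positive cells, using unloaded tetramer to set the boundary.
2. Assign stages with the same gates for all mice, blind to genotype.
3. Multiply each population's fraction of live thymocytes by the live thymocyte count.
4. Compare log-transformed total iNKT counts, with the mouse as the unit and with litter and sex in the model.
5. Treat the four stage counts as secondary outcomes, applying Holm's correction.

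We will report fold differences with 95% confidence intervals and interpret them as the effect of complete, lifelong absence of SLAMF6 from the animal.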